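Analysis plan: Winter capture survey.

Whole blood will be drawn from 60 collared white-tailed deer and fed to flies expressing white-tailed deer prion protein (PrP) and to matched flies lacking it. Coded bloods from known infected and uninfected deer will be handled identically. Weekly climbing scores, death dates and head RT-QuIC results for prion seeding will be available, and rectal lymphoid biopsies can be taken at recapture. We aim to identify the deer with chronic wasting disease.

Climbing and survival will determine our calls, once the coded controls separate correctly. Infected deer blood worsens both in deer-PrP flies while leaving heads RT-QuIC negative, so classifying by seeding would miss infections.

A presumptive positive requires faster climbing decline than with uninfected blood, in PrP flies only. Shorter survival by log-rank test will count as support, and negative RT-QuIC will never reverse a call. Samples without an effect will be labelled "not detected". As the assay's false-positive rate is undetermined, every flagged deer will be biopsied for confirmation by immunohistochemistry.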